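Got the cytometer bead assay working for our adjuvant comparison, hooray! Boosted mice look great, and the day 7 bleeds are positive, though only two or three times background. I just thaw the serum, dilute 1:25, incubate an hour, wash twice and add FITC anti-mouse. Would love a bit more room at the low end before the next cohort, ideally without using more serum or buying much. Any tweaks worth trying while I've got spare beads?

First, try heating the serum once at 56°C for 30 minutes before diluting. At 1:25, active complement can deposit on the beads and mask bound antibody, so your signal may be severalfold low even though boosted mice look great. Heating doesn't help every assay and can raise background, so compare heated and unheated aliquots of both day 7 and naive sera. Adding 10 mM EDTA to the serum diluent is another cheap way to block complement. Try 1:50 and 1:100 too, as background sometimes falls faster than signal, though dilution alone may not rescue scarce early IgM.

Swapping FITC for a PE secondary is the other likely big gain, since PE is much brighter and bead autofluorescence matters less. Borrow some if you can, check that it doesn't clash with your bead ID channel, and try 1, 2 and 4 µg/mL. An anti-IgG (H+L) will also catch some day 7 IgM, while an Fc-specific one keeps the comparison to IgG.

Then extend the serum incubation to two hours with shaking, or overnight at 4°C, which helps scarce antibodies bind. If naive serum reads well above buffer, add a third wash and use 1% BSA with 0.05% Tween 20 in the diluent.

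With your spare beads, compare a day 7 pool, a naive pool and buffer in duplicate, changing one thing at a time before combining the winners. Judge by the day 7 to naive ratio, and check that boosted sera don't saturate, as they may need their own dilution. If heating wins, heat every sample and reset your cutoff with heated naive sera. Freeze aliquots of the day 7 pool to run with every cohort.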